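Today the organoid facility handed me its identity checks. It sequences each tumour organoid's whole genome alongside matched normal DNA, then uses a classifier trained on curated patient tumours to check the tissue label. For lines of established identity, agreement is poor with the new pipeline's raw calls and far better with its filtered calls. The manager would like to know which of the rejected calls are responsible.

Answering "a little of everything" could understate the effect of one error severalfold. A false substitution tied to a particular context would turn up in line after line and displace real mutations when the input is normalised. Taking out that alone might recover most of the agreement.

So what do I need? First I'll set some lines aside and lock the model. For the rest, I want rejected, accepted and training spectra side by side, by tissue, across all 96 classes. I'm looking for a peak that appears regardless of tissue, and I'll read its flanking bases for repeats.

Then I'll strip one candidate at a time, touching only rejected calls. If R is raw accuracy, F is filtered accuracy and C is accuracy without the candidate, its share is (C − R)/(F − R). In the spare lines, it should beat removing the same number of rejects from other classes.

I don't know that organoid calls will behave this way, so that check decides what I tell the manager. Routine identity checks should stay fully filtered.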